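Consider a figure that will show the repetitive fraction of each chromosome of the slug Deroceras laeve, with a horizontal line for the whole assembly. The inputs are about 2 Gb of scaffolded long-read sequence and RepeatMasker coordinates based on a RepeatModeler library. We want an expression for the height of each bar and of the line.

Run Tandem Repeats Finder (TRF) as a separate search, and calculate each fraction from the union of its hits with RepeatMasker's. The formula follows from how the coordinates are generated.

Let L be the sequence length and R the set of bases that RepeatMasker flags, including simple and low-complexity hits. A base enters R only if the program detects it. In this slug, R holds hardly any satellites and lacks most tandem sequence, so |R|/L understates repeat content.

We therefore need a second set. Hardmask the interspersed repeats in a copy, which preserves the coordinates, and run TRF, recording its maximum period and other settings. TRF can describe one array at several periods, so its hit lengths cannot simply be summed. Merge them into a set of bases, T.

Since both programs can flag the same simple repeats, we subtract the overlap:

Repeat fraction = (|R| + |T| − |R ∩ T|)/L.

The share owed to TRF is then (|T| − |R ∩ T|)/L, which you should expect to exceed a quarter across this assembly. Plot the full fraction, and shade that share in its own color.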